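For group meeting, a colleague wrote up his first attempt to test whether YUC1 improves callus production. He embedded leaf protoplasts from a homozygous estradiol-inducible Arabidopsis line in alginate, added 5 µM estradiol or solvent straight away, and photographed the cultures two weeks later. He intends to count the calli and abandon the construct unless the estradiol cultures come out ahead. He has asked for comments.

That rule could discard a construct that works. The solvent cultures may make enough YUC1 through leakage to promote callus, while 5 µM may push expression past the useful range. Without wild type, losing a benefit looks the same as inhibition.

He should repeat the experiment with wild type prepared and embedded in parallel at equal density. Each genotype needs an untreated culture and a series of 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO. The decision should rest on the difference between genotypes under each treatment, particularly those without estradiol. He should analyze day-14 calli per protoplast from three isolations, with isolation as a block and correction for multiple tests.

He should also start a second series just before division begins, around day 4, which can outperform immediate induction. That timing comes from a single culture system, so he should check it under his microscope.

If the uninduced line wins, he should confirm elevated YUC1 by RT-qPCR and reproduce the gain in another line before crediting the gene.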